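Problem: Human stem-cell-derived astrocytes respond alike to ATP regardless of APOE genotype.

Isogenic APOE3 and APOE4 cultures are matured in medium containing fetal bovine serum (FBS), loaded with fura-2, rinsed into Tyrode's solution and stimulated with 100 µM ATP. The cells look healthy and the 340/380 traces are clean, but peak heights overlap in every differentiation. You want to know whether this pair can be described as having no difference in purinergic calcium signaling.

Possible cause: The rinse may have erased a difference. In immortalized astrocytes, APOE4 peaks are roughly two and a half times APOE3 peaks while serum is present. Removing serum or its lipoproteins boosts calcium entry and store release in APOE3 cells alone, and they catch up within 2-5 minutes. Hurrying will not protect you, nor will overnight adaptation or B27.

This evidence is limited to one immortalized pair, so test both baths in your human cells.

1. Make phenol-red-free DMEM with 10% FBS from a single lot, held at pH 7.4 with HEPES or CO2. Krebs-HEPES with 10% FBS is an alternative.
2. After loading, wash two or three times in this solution. Leave the cells in it for 20-30 minutes to de-esterify the dye and recover from serum-free loading.
3. Record a baseline at 37°C and apply 100 µM ATP, with serum in both the perfusate and the agonist solution.
4. Move sister coverslips of each genotype into serum-free saline or medium with lipoprotein-deficient serum five minutes before recording. Give another withdrawn set five minutes back in complete serum.
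5. Subtract background at each wavelength and calculate R = F340/F380. Report resting R, the peak rise above rest, and the fraction of that rise left after 20 seconds.
6. Cover at least three passages, test the genotype-by-medium interaction, and repeat with a second serum lot. Account for donor sex, since the genotype effect may depend on it.

Interpretation: If withdrawal reversibly raises APOE3 peaks while APOE4 peaks hold steady, the saline was hiding the difference. Record in serum and report withdrawal as its own condition. If peaks match in both baths, exclude dye saturation and examine resting ratios and decay before reporting no effect. Always state the bath, because serum is not brain extracellular fluid.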